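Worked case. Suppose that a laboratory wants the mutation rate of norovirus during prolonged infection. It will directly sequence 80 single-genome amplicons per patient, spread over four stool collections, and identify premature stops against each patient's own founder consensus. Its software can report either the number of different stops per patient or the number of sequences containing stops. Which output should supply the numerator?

Differences between infecting strains will not be mistaken for mutations, since each patient has a separate reference. The harder issue is that a variant's abundance reflects both how often it is made and how much it is copied. Abundance measures the first only when the second is absent.

The sequence count thus requires stops to be dead ends, and overstates the rate if they propagate. They sometimes do in hepatitis C, probably sustained by intact genomes in the same cell. For norovirus this is a possibility to test, by seeking stops that endure between collections with shared linked changes.

Choose different stops per patient. Among 80 genomes, ordinary polymerase errors rarely coincide, so identical stops usually have one source. First screen tryptophan codons for APOBEC3-type G-to-A excess, because edited sites can match independently. These need their own rate, with merging only where ancestry is evident. Then pool the collections and count each remaining position and substitution once per founder lineage to obtain N. Sum possible stop-creating substitutions over all sequences, duplicates included, to obtain T, and report 3N/T with an exact interval.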